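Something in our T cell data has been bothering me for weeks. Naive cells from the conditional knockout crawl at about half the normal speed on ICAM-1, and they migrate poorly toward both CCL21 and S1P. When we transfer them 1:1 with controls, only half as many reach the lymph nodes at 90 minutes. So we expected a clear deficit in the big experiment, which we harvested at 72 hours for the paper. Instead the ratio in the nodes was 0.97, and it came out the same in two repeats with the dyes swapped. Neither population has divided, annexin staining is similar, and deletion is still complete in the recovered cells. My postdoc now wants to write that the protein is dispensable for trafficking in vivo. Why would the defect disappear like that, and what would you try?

Most likely the knockout cells both enter and leave nodes slowly. Ninety minutes mainly measures entry, whereas 72 hours reflects entry multiplied by dwell time. Half the entry and twice the stay gives a ratio near 1, and the poor S1P response fits slow egress. I wouldn't write "dispensable."

1. Test egress first. Cotransfer, wait 24 to 48 hours, then block entry with anti-alpha4 plus anti-alphaL, about 100 µg each per mouse. Count both populations at 0, 8 and 20 hours after blockade. Controls should drain faster, pushing the knockout:control ratio above 1.

2. Sample blood and spleen alongside nodes at 1.5, 6, 24 and 72 hours, normalizing to input. A knockout excess in blood could also offset inefficient entry by supplying more cells.

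3. If egress is normal, repeat the 90 minute assay with cells recovered at 72 hours. Restored homing would suggest adaptation or a transient sensitivity to handling.

If blockade is ambiguous, photoconverting a node containing Kaede or KikGR donor cells measures residence directly. FTY720 is less decisive, because it empties the blood and lets slow entrants catch up.

For now, report reduced homing with normal accumulation at 72 hours.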